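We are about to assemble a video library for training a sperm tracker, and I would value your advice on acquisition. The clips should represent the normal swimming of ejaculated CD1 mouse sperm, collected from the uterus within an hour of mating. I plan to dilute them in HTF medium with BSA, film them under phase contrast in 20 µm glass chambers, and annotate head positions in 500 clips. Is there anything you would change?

Change the chamber surface before you annotate anything. Roughly three in four fresh ejaculated mouse sperm stick to glass by their heads, constantly or intermittently, perhaps from being coated with accessory gland secretions. BSA does not prevent it, although few epididymal sperm stick in such medium. Your tracker would learn largely from stationary heads, your reference velocities would be too low, and discarding those cells would narrow the library to the minority that stayed loose.

1. Apply 0.5% (w/v) agarose in purified water to the slides and the coverslips, then dry overnight.
2. Find out how much this helps by sharing one fresh flush between coated and bare chambers, both 20 µm deep, in your HTF.
3. Tally head-attached cells among about 200 motile sperm per chamber, and verify that the tails work equally hard in both.
4. Keep surface and depth constant across sessions, and store the attached fraction with each clip.

Begin the 500 clips when the coated chamber shows that nearly all fresh cells swim freely.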